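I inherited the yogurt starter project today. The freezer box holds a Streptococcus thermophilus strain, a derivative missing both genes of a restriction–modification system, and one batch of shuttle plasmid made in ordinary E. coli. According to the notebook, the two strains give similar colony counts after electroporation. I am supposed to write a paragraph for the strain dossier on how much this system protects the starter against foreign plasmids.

My first impulse is to write "very little", but that assumes every other barrier is equal in the two strains. Is it? The derivative also lost methylation, which can alter gene expression. If that released a nuclease targeting methylated DNA, our E. coli plasmid would be destroyed in both strains for different reasons. The derivative would look healthy, since its chromosome lacks the target mark. I don't know whether that happens here, and these counts cannot tell me.

So I need a strain with only the endonuclease inactivated. Its transformants per microgram divided by the parent's, using plasmid with unprotected sites, gives the protection. I'll calculate the interval from log efficiencies of independent replicates.

I'll also give all three strains plasmid prepared from E. coli, the parent and the old derivative. If the derivative strongly prefers its own plasmid to the parent's, I'll suspect a replacement barrier. Restoring its methyltransferase during competent-cell growth should then beat an empty vector with methylated plasmid and change nothing with its own.

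For now, I'll write that net transformation was unchanged and the system's contribution is undetermined.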